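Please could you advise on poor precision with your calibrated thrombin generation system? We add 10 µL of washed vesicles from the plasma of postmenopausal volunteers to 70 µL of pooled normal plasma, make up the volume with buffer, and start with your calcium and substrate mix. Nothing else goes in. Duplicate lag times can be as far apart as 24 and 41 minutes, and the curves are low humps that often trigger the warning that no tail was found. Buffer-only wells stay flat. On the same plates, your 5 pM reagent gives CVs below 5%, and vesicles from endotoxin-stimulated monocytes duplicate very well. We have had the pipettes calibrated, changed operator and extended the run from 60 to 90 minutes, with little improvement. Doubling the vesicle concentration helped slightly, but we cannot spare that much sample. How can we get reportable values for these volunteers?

Your vesicles are probably too weak a trigger to overcome the plasma's tissue factor pathway inhibitor (TFPI), leaving lag times to chance. Blocking it should give complete, repeatable curves without more sample.

Incubate the plasma, including that for calibrator wells, with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Titrate from 100 µg/mL, checking that weak samples finish within 90 minutes and treated blanks stay flat. If blanks rise, collect a pool in low-contact-activation citrate tubes, such as Sarstedt Monovette. Keep omitting corn trypsin inhibitor and phospholipid, which mask the vesicles' contribution. Report peak as activity with TFPI blocked.

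Failing that, measure procoagulant phospholipid with our PRP-Reagent (1 pM tissue factor final). Try 70 µL vesicle-depleted plasma (20,000 g, 30 minutes), 10 µL vesicles, 20 µL reagent and 20 µL calcium and substrate, matching plasma volume in calibrator wells. Pilot vesicle dilutions, dropping to 0.5 pM if the blank is high. Report peak and velocity against a triggered blank.

If tissue factor is your interest, use a factor Xa generation assay with a blocking antibody, expecting many healthy volunteers to fall below detection. Report existing runs as below quantification.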